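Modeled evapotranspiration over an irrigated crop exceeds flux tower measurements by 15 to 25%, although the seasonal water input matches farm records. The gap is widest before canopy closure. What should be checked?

Check soil evaporation first, because an excess that peaks before canopy closure usually means the model keeps too much bare soil wet for too long. The seasonal input can be right while being applied too often or too widely. Use the actual irrigation dates and wetted fraction, roughly 0.3 to 0.4 for surface drip and 1 for sprinklers. If drying is still wrong, adjust soil resistance or evaporable water.

Before tuning anything, check the tower's energy balance closure. Turbulent fluxes commonly fall 10 to 30% short of available energy, which could explain much of your gap. Include heat storage above the soil flux plates, which matters under sparse cover, and compare against both raw and Bowen ratio corrected ET.

Next, see whether the modeled canopy develops too early. Compare it with measured cover or NDVI, and correct the emergence date or early crop coefficients.

To separate these, plot the daily error against days since wetting. Spikes that fade within a few days indicate soil evaporation, an early excess persisting through dry spells suggests canopy growth, and errors that track poor closure implicate the tower. Exclude periods when the footprint extends outside the field. If it remains ambiguous, microlysimeters over one or two drying cycles will measure soil evaporation directly.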